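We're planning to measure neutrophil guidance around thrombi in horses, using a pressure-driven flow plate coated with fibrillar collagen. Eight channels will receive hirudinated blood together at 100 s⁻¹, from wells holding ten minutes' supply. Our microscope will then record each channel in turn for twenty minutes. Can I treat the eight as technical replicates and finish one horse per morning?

Your samples would all be read after their input has ended, each with a different delay. A response that needs continuous stimulation can't be stored in a queue, even if the structures involved keep well.

Human neutrophils lose speed and upstream direction when blood stops moving, probably because the guiding signal comes from thrombi that are still gaining platelets. Should horse cells do likewise, your replicates might agree nicely on an absence of guidance that the schedule created.

Stagger the starts so that every channel is recorded under flowing whole blood. Give each at least three times the planned volume, plus dead volume, and hold 100 s⁻¹ for ten minutes of growth and twenty of imaging. Blood should be used within three hours, so plan on about four consecutive runs per draw. Make three of them replicates, and stop the flow at ten minutes in the other, varying its place in the order, to learn whether horses show the same dependence.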